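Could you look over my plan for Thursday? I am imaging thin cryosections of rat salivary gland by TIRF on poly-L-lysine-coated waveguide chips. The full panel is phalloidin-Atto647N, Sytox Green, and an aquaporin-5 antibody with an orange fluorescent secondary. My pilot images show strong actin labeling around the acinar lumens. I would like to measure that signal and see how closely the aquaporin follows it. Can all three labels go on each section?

Yes, put all three on the same section. Separate chips are called for when phalloidin would be paired with a CellMask membrane dye, a combination that leaves bright spots of actin label on waveguides. Your panel contains no membrane dye, and phalloidin works cleanly alongside nuclear and antibody labels.

Run your normal immunostaining, add phalloidin and Sytox Green, wash and mount. Include your routine single-label and no-primary controls, and hold acquisition settings constant. The luminal signal fits the gland's anatomy, so measure it as actin and compare it directly with aquaporin in each field.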